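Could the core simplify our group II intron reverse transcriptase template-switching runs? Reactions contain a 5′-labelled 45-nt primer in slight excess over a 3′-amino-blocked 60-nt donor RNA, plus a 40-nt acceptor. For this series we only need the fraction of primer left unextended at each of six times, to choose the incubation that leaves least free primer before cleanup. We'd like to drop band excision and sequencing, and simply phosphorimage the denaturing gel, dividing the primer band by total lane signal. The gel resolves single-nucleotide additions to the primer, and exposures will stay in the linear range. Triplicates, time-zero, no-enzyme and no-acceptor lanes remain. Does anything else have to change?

Because the label sits on the primer's 5′ end, each primer molecule contributes the same signal whatever is added to it. Long products therefore carry no extra weight, and the primer band divided by the lane total is a molar fraction, provided labelled molecules stay in the lane and are assigned correctly.

Where can a primer go? It can remain at 45 nucleotides, gain a few untemplated bases, copy the donor, or continue onto one or more acceptors. Short additions would be troublesome if they merged with the starting band, but your gel resolves single nucleotides. All the longer species belong in the denominator, whatever their sequences. Sequencing would distinguish genuine switches from side products, which does not affect how much primer remains unextended.

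Could the RNAs contribute misleading signal? The donor's amino block prevents its extension, and any extension of the acceptor would be unlabelled and invisible. Primer still paired with donor could migrate slowly and look like product, but denaturing conditions should separate them, and the time-zero and no-enzyme lanes would show if they had not.

Could label leave the measurement? Degradation or loss of the end label from contaminated reaction components would show in the no-enzyme lane, and nuclease in the enzyme would leave fragments below the primer. Tightly bound enzyme can retain product near the well, but that signal still counts towards a whole-lane total. Loading differences cancel within each lane, and linear exposures prevent a strong primer band from being undercounted. Dropping excision actually removes a step where recovery can vary with length.

What about the slight primer excess? Some primer will lack a donor, so the curve may level off above zero. That is real free primer which the cleanup must handle, and the same input ratio applies at all six times. Triplicates will indicate whether differences near the plateau are meaningful.

The simplified readout measures exactly the quantity on which your choice of incubation depends. Drop the excision and sequencing for this series; nothing else has to change.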